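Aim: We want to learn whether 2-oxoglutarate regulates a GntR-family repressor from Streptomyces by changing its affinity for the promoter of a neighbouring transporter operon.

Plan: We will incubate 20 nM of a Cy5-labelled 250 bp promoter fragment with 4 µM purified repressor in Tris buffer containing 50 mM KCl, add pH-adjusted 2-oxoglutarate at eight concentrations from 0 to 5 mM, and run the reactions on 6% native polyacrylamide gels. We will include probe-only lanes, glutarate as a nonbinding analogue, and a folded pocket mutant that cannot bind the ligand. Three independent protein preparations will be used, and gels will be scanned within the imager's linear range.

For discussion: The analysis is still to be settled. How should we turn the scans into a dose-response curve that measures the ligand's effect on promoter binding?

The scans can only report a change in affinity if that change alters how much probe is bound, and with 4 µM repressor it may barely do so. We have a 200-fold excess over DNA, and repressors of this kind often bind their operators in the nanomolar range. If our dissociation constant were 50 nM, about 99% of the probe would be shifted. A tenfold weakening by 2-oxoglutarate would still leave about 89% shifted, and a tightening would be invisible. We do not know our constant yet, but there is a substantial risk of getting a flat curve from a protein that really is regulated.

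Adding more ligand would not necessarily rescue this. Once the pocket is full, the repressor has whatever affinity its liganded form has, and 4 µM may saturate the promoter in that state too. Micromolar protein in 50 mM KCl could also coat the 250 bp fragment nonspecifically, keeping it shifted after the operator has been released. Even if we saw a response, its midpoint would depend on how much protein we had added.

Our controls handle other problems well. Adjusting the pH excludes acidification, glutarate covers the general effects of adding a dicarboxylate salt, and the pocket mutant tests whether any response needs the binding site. But would a response that needs the binding site have to be a change in affinity? Ligand binding can also make a protein more soluble. Nonspecifically coated DNA may precipitate at this protein concentration, and preventing that would free probe in a dose-dependent way, with the wild type only. Counting everything outside the free band as bound would make this look like regulation.

The analysis therefore has to show where freed probe comes from. We will quantify the discrete complex, free band, smear and wells separately, each relative to the total in a probe-only lane, and record any shortfall as missing probe. After a protein titration to find roughly half occupancy, which deals with saturation, we will plot discrete complex against the eight ligand concentrations for each preparation.

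A fall in complex matched by a rise in free probe would support weaker binding. A steady complex with shrinking well or missing signal would point to solubilization, and we would then compare dissociation constants in solution after spinning out any precipitate.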